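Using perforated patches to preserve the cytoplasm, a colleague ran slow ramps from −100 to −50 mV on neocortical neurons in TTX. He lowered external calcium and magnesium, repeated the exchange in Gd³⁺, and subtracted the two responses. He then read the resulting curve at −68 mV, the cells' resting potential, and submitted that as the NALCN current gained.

Ramps are equally vulnerable to a Gd³⁺-blocked outward current that low divalents may recruit, concealing NALCN around rest. Its generality is uncertain, so see whether the curve reaches zero well short of 0 mV.

Read the difference at −100 mV instead, verify that current per driving force plateaus there, and multiply by 0.68. Present this as an approximation that the true current could exceed. It requires ohmic NALCN, although hyperpolarization can lower its conductance in cell lines. Add voltage steps to look for decaying inward current, which ramps can miss.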